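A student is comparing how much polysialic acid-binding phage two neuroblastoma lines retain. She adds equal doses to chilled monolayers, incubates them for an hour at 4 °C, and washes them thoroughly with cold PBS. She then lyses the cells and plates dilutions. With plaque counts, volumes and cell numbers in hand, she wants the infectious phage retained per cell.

Lysate plaques arise from surface phage S plus internal phage I, giving L = S + I. When measuring entry into warm cells, S inflates the answer, so one displaces it with soluble polysialic acid and subtracts an unlysed control.

These cells stayed at 4 °C, which allows binding but prevents internalization. Therefore I is effectively zero, and L = S is the quantity she wants. Stripping would discard her signal. The ordinary calculation applies:

Phage per cell = plaques × fold dilution × (lysate volume ÷ plated volume) ÷ cell number.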